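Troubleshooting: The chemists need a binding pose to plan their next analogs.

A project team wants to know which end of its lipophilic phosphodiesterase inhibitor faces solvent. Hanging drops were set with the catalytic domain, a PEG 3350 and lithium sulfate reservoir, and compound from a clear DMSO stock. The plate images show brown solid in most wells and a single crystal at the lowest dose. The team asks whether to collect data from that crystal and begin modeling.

A hasty model could place the inhibitor in a pocket that is mostly empty. The low-dose crystal may contain little ligand, while precipitation may have blocked growth elsewhere. DMSO loses most of its solvent power in a PEG/salt drop, however clear the stock looks. Try replacing the stock solvent before accepting a lower dose.

1. Make 1 ml of vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. This gives 25%, 24.5% and 40% by volume, with 5 mM buffer. Cremophor is a surfactant and probably retains the diluted inhibitor in micelles.
2. Bring dry inhibitor to 10 mM in this mixture. Divide 100,000 by the molecular weight to get microliters per milligram, so 1 mg at 400 g/mol takes 250 µl.
3. Combine 1 µl protein at roughly 10 mg/ml with 1 µl reservoir, then add 0.2 µl stock. The starting ligand concentration is 10 mM × 0.2/2.2, or about 0.9 mM, although less may be free. Equilibrate over your usual reservoir.
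4. Set matching DMSO drops, and give both solvents protein-free and ligand-free controls. Solid that forms without protein indicates insoluble inhibitor. Solid that forms without inhibitor suggests that the protein tolerates the vehicle or reservoir poorly.
5. Collect diffraction data and calculate an omit map. Release a pose to the chemists only if the density supports both the ligand's presence and its orientation.

This formulation has little evidence behind it, and neither its mechanism nor its best proportions are established. Let your controls decide whether it suits this enzyme, and retain DMSO for any analog that already gives bound crystals with it.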